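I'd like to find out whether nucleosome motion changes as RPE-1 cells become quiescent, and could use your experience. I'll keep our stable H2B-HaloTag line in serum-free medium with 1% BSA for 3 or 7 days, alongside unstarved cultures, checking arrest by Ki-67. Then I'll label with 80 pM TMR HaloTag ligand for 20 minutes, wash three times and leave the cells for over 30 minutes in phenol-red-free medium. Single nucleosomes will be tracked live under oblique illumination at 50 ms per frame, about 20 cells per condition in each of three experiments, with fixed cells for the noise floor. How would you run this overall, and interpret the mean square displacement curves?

HaloTag ligand binds covalently, and at 80 pM it marks so few H2B molecules that each spot is one nucleosome. Could compaction during starvation steer the dye towards open chromatin? That would require dense regions to exclude it, but the ligand is only about a nanometre or two across, and much larger proteins diffuse through heterochromatin. Sparse labelling should therefore sample the tagged nucleosomes comparably in all conditions, so I'd keep your protocol.

I'd image matched cultures on the same day at 37°C, with identical illumination and tracking settings, keeping starved cells serum-free throughout labelling and washing. Then I'd calculate each cell's mean square displacement over about 0.05–0.5 seconds and compare conditions using the three experiments as replicates.

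Expect subdiffusive curves that bend over and lie above the fixed-cell floor. Once Ki-67 loss confirms arrest, a reproducibly lower curve means that local nucleosome motion is more constrained in quiescence, a higher one means greater mobility, and overlap means no detectable change at this timescale. Comparing days 3 and 7 shows whether the change progresses.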